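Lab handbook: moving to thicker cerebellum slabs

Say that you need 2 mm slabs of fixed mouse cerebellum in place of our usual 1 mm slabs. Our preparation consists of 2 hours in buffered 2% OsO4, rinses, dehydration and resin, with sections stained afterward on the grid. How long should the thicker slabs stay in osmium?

1. Use ordinary square-law scaling. A separate ferrocyanide bath would need its own timing, since it removes osmium from brain, but this preparation has none.
2. Take half the thickness as the penetration depth, because osmium enters through both faces. Here it rises from 0.5 to 1 mm.
3. Apply t₂ ≈ t₁(x₂/x₁)², where t is time and x is depth. Twice the depth needs roughly four times as long, so 2 hours becomes 8.
4. Osmicate for about 8 hours, then rinse, dehydrate and embed.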